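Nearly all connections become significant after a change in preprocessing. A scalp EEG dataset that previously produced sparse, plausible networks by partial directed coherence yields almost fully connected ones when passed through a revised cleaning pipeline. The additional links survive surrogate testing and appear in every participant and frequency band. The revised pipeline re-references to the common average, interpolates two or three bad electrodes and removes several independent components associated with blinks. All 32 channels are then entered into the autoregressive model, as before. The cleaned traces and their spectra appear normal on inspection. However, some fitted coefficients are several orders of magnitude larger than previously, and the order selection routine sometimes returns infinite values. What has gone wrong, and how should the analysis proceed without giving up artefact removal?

The revised pipeline has almost certainly made the data rank deficient. Average referencing removes one dimension, and each interpolated electrode and rejected component typically removes another. With three interpolations and three rejected components, 32 channels contain only about 25 independent signals. The traces look normal, but the regression has no unique solution, so coefficients become enormous and the log determinant used for order selection diverges. Surrogates that randomise channels separately restore full rank, making the spurious links look significant.

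To confirm this, inspect the singular values of the data after each cleaning step. The final few should fall by several orders of magnitude. Plot them on a logarithmic scale, since rounding error can mislead automatic rank estimates, particularly in single precision.

The simplest remedy is to keep the cleaning and model fewer channels. Omit bad electrodes without interpolating, re-reference, run ICA at the correct rank and remove the blink components. Then select perhaps 16 to 20 well-spaced electrodes that are good in all participants, staying below the lowest remaining rank. Check that this subset is well conditioned, and do not average reference it again, which would recreate the problem.

Alternatively, model the retained brain components, or a small set of source regions if anatomical interpretation matters, since volume conduction still complicates links between electrodes. Reduction by principal components also stabilises the fit, but the connections then describe mixtures that are hard to interpret. Ridge regularisation is a last resort if all channels must be kept, as it cannot restore the missing information.

After refitting, repeat order selection, check model stability and residual whiteness, and regenerate the surrogates from the reduced data, controlling the false discovery rate. Coefficients should return to their former scale. If the networks remain dense, run the same subset through the old pipeline and add the new steps one at a time to find the one responsible.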